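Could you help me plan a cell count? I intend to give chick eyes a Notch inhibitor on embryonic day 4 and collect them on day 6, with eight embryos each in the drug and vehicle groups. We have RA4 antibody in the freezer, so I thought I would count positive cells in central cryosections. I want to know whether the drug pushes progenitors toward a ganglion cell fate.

Try counting Islet1-positive cells that lack both Prox1 and choline acetyltransferase (ChAT). In central retina at this age, RA4 labels precursors of every neuronal class, so extra neurogenesis could pass for a fate switch. By day 6 it also misses most ganglion cell bodies.

Match the groups by Hamburger–Hamilton stage, since central radial RA4 cells are present at stage 29 and gone at stage 31, and both occur on day 6. Cut 10 µm sections 50–600 µm from the optic nerve head.

Stain for Islet1 at 1:50, Prox1 at 1:5,000, and ChAT. Prox1 lets you exclude horizontal cells. ChAT identifies the first cholinergic amacrine cells, which express Islet1 and sit among the ganglion cells.

The accuracy of this count is not established, so check Islet1 against the amacrine marker AP2α in both drug and vehicle eyes. If they overlap, add AP2α to your exclusions, and otherwise keep the count as it stands. Base your fate comparison on that estimate, and report any RA4 totals as mixed neuronal precursors and young neurons.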